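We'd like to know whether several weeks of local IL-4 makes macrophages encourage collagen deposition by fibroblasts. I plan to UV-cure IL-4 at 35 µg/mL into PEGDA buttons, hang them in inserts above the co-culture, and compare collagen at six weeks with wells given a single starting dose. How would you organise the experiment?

The usual approach treats the amount mixed in as the amount available, but your cells might receive almost none. Dilute IL-4 photocured into 4 kDa PEGDA with Irgacure 2959 shows under 2% detectable release into PBS. Unchanged collagen would then say little about prolonged exposure.

Establish delivery first, using IL-4 itself at the planned strength, because concentrated lysozyme won't predict it. Measure release and bioactivity, test solutions with light and initiator separately, together and absent, and check recovery of a dilute spike after handling.

If the cure or gel is implicated, try this whole procedure. Cure 100 µL blanks of 10% w/v 4 kDa PEGDA, including 5% w/v 3-sulfopropyl acrylate potassium salt. Wash each for five days in 5 mL PBS at 37 °C, sterilise, and soak for 24 hours at 37 °C in 500 µL of 2.2 µg/mL IL-4. Release into 2 mL medium with 10% fetal bovine serum, renewed at every sampling. The comonomer keeps declining levels above 1 ng/mL for around ten weeks rather than three.

Compare cured-in buttons in that medium too, then begin the collagen experiment with whichever sustains enough active IL-4.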